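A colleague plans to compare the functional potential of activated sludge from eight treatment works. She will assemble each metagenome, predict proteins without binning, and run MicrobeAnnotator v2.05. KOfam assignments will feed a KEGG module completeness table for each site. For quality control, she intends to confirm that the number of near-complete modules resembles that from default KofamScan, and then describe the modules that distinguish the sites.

Similar totals would not validate the individual modules. In bacterial genomes, MicrobeAnnotator v2.05 admits very weak hits to profiles that have no bit score threshold. About an eighth of module scores rise while the near-complete count hardly shifts. Behavior in unbinned metagenomes isn't established, so she should measure the change in her own samples.

She should identify the thresholdless KEGG Orthologs (KOs) in her release, review the e-values of any matching assignments and exclude those assignments. She can then recompute from each protein's lowest e-value accepted hit and compare the tables module by module. Any that change are unresolved, because exclusion also loses real family members.

Near misses to profiles with thresholds are worth recovering separately. An unannotated protein gets a KO when all its hits with e-values at most 1e-5 and scores at least half the threshold name that KO. These assignments are less secure, and she should check them against eggNOG-mapper in sludge.

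I recommend proceeding with this audit in place of the totals check, with alignments, domains and available gene context examined for decisive short modules or rescued calls.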